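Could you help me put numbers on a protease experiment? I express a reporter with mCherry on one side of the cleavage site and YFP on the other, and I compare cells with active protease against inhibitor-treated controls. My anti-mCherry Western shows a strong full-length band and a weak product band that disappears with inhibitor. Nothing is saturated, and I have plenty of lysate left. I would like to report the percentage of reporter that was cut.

Use that spare lysate for an anti-GFP blot, which will detect the YFP half. Calculate product/(product + full-length) separately for each antibody. Anti-mCherry can miss so much of the free fragment that a weak band is compatible with half the reporter being cut, and avoiding saturation does not protect you. Disagreement reveals bias, although agreement is less reassuring if the fragments are similar in size and could be lost alike.

Next, put equal amounts of fully cut and uncut reporter on the membrane with your samples. Divide the cut standard's product signal by the uncut standard's full-length signal to obtain k. Your corrected fraction is product/(product + k × full-length). Measure k yourself, because the bias has been examined with few reagents and its cause is unsettled.

Finally, confirm the answer without a transfer, for example by scaling FRET loss between uncut and fully cut controls.

Until then, call your number the product's share of the mCherry signal, and say that true cleavage could be several times higher.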